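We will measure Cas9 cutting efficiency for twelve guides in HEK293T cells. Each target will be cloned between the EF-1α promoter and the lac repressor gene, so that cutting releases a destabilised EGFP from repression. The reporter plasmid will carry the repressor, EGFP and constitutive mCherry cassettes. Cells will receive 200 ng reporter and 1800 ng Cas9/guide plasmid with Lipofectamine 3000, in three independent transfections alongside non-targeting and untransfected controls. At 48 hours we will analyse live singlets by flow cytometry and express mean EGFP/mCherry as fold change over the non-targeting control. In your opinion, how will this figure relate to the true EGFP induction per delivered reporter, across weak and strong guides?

I start by asking what differs between a targeting well and the non-targeting control, apart from loss of the repressor. Dividing by mCherry corrects for delivery only if each delivered plasmid makes the same amount of mCherry in both. But the control plasmids stay circular, while an active guide breaks the very molecule that carries the reference. Some copies will be rejoined, but others will be resected or degraded, and linear DNA generally expresses less well. With a ninefold excess by mass of Cas9/guide plasmid, I expect a good guide to cut much of the reporter pool.

Could this cancel, since EGFP sits on the same plasmid? It could partly cancel if I wanted induction per surviving template. However, the quantity wanted is induction per delivered reporter, and a destroyed plasmid was still delivered. Losing it from the denominator inflates the ratio, and the non-targeting control suffers no matching loss to correct this.

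How large is the effect likely to be? Stable mCherry made before Cas9 accumulates will cushion the fall, and a 10% loss would inflate the result by only 11%. But much of the expression over 48 hours comes after cutting begins, so a drop of a third to a half seems plausible for strong guides, as a rough estimate. That would inflate their scores 1.5- to 2-fold, while barely affecting weak guides.

I therefore expect the fold change to overstate true induction per delivered reporter, increasingly so for stronger guides. The ranking may largely survive, but the gaps will be stretched. I would normalise to a third colour on a separate, uncut plasmid and compare mCherry against it for each guide to measure the loss. I would also gate on that marker, since an mCherry gate could discard the cells with the most cutting.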